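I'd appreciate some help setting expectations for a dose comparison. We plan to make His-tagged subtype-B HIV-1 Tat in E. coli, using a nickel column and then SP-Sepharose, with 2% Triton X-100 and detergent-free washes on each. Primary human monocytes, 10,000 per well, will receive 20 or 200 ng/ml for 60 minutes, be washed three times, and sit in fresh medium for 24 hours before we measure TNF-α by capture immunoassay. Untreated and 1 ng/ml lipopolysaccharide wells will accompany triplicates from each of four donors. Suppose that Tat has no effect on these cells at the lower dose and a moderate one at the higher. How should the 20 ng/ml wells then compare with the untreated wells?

If Tat itself does nothing at 20 ng/ml, those wells will rise above untreated only if something else in the preparation stimulates the cells. With a protein from E. coli and primary monocytes, the natural candidate is endotoxin, so it is worth estimating how much could reach them.

Monocytes begin to release TNF-α at very roughly 10 pg/ml of lipopolysaccharide, depending on the donor and the serum present. To supply that much, 20 ng/ml of Tat would have to carry 0.5 ng of endotoxin per microgram of protein, or about 5 EU/µg. A crude nickel eluate could do so, particularly with a basic protein that binds lipopolysaccharide. Your purification, however, is well suited to removing it. Triton disperses endotoxin and strips it from immobilised protein, you apply it on two successive columns, and the negatively charged SP resin retains Tat while repelling endotoxin.

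Such a procedure would ordinarily leave roughly 0.1 EU/µg or less. That amounts to about 0.2 pg/ml in the low-dose wells, some fiftyfold below the level needed. Even a preparation ten times dirtier would deliver only about 2 pg/ml, and the cells see it for just an hour before being washed. Carryover is therefore unlikely to produce a measurable response at this dose.

Adherence and washing can cause a little TNF-α release, but untreated wells handled the same way will share that. Baselines will differ between people, so make the comparison within each donor.

The 20 ng/ml wells should be indistinguishable from the untreated wells, with both low or near the assay's detection limit, while 200 ng/ml gives a moderate rise and the lipopolysaccharide control gives a clear one.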